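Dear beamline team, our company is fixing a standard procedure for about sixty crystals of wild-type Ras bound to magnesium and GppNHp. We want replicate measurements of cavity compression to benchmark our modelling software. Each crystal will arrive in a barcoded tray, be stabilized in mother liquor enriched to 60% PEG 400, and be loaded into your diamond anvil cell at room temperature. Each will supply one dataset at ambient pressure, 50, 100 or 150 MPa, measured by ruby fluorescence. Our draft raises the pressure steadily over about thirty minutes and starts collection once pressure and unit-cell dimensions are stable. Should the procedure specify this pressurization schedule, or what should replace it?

The fastest ramp here is 150 MPa in thirty minutes, or about 5 MPa per minute. Pressure crosses a small crystal almost instantly, so what I need to consider is slower rearrangement of solvent and protein. That rate seems gentle, and waiting for both pressure and unit cell to settle should cover lattice relaxation and gasket creep.

I do wonder about Ras itself, since the GppNHp complex has several conformational states whose populations respond to pressure. A cooperative transition could crack crystals or make results depend on their history, which would justify intermediate holds. But 150 MPa is modest for a protein restrained by a lattice, and I expect mainly smooth compression. The switch regions should also exchange much faster than this ramp at room temperature. I see little to gain from steps or pressure cycling.

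Could the medium cause trouble? I expect 60% PEG 400 to remain liquid and hydrostatic over this range. It may dehydrate the crystals somewhat, but the ambient crystals receive the same solution and mounting, so the comparison holds. Each crystal supplies just one dataset, which also keeps radiation damage from accumulating along the pressure series. Roughly fifteen crystals per pressure should give a useful estimate of their scatter.

That leaves the pressure reading. Ruby shifts only about 0.018 nm for 50 MPa, while one degree of warming shifts it about 0.007 nm. An unnoticed degree therefore looks like nearly 20 MPa, a substantial fraction of the spacing between groups. That matters for a quantitative benchmark, however slowly the cell is loaded.

I would specify the schedule as drafted: raise pressure steadily over about thirty minutes, then collect once pressure and unit-cell dimensions are stable. I am fairly sure it is adequate through 150 MPa. Because thermal drift risks biasing the assigned pressures, correct each ruby reading for measured cell temperature against that ruby's ambient-pressure reference.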